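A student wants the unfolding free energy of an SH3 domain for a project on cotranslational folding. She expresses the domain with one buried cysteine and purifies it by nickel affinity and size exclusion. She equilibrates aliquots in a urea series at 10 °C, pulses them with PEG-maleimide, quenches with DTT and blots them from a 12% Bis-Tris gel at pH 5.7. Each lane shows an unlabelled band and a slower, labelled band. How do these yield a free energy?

Quantify the two rows with ordinary fixed-height boxes and fit a two-state curve. Band positions need special care when chains remain attached to tRNA, because peptidyl-tRNA can run faster after exposure to intermediate urea, despite SDS. This domain is a purified protein with no tRNA, so that shift is not expected and an RNase A control would add nothing.

The fit follows from the labelling chemistry.

1. The cysteine reacts mainly when the domain is unfolded. Within the blot's linear range, its exposure is therefore reported by f = labelled/(labelled + unlabelled).
2. Assume that unfolding free energy falls linearly with urea, so ΔG = m(C − [urea]), where C is the midpoint and m is the denaturant dependence.
3. The ratio of unfolded to folded molecules is then K = exp[m([urea] − C)/RT], and the unfolded fraction is K/(1 + K).
4. Allowing for a folded baseline a and an amplitude b gives f = a + bK/(1 + K).

Fit across the whole transition, since there are no ribosomes to dissociate, and report mC as the free energy without urea. Compare it with circular dichroism to confirm that labelling tracks unfolding.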